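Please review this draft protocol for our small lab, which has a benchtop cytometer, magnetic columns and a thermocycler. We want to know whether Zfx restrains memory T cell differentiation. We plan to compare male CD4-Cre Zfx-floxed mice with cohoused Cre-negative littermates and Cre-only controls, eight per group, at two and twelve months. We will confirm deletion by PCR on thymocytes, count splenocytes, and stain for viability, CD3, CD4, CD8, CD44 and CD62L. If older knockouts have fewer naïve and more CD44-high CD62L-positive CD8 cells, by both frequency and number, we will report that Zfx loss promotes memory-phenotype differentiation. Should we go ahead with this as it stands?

The claim requires that the extra memory-phenotype cells lack Zfx and arise because they lack it. Cohoused littermates control for background and microbial exposure, Cre-only mice cover Cre toxicity, and absolute counts exclude a rise in frequency caused solely by loss of naïve cells. CD4-Cre acts at the double-positive stage, so CD8 cells are targeted, and males have only one copy of this X-linked gene to delete.

However, deletion is measured in thymocytes, while the outcome is measured in splenic cells after as much as a year of selection. Cre leaves a few cells undeleted. If Zfx loss impairs survival or proliferation, naïve cells will decline, and those rare escapees will have more IL-7 and IL-15 available than cells in control mice. They can then expand and become CD44-high and CD62L-positive. This would produce the predicted result, potentially in both frequency and number, from cells that still carry Zfx, while the thymic PCR looked essentially complete. From recollection, Zfx supports self-renewal in stem cells and maintenance of lymphocytes, which makes this route especially plausible, although the gap exists regardless.

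The two-month group cannot settle the matter, because both altered differentiation and escapee expansion could build with age. Genotyping the accumulated cells can. Magnetic columns can isolate untouched splenic CD8 cells and split them into CD44-enriched and depleted fractions, with purity checked on the cytometer. PCR for both floxed and deleted alleles, alongside known mixtures, would show whether undeleted cells dominate. Even deleted cells could acquire this phenotype in response to a depleted T cell pool.

As drafted, the protocol runs a serious risk of crediting Zfx loss for the behaviour of cells that retain it. It should proceed only with that peripheral genotyping added at both ages. A largely floxed population would indicate escapee expansion, while a largely deleted one should be reported as accumulation of Zfx-deficient memory-phenotype cells, possibly secondary to lymphopenia.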